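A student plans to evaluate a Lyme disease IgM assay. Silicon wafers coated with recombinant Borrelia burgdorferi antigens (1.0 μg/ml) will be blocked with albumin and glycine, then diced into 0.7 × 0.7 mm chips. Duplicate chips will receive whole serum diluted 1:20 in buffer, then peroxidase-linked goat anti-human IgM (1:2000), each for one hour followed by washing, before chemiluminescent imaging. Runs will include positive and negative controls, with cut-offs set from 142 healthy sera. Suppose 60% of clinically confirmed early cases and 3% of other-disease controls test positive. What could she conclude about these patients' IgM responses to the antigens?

In an indirect assay, antibodies of every class compete for a limited amount of immobilised antigen, and the conjugate reports only the IgM left after washing. Could IgG occupy enough sites to matter? Serum at 1:20 contains roughly 0.5 mg/ml IgG. If just 0.1% recognises these antigens, that is about 3 nM, enough for high-affinity antibodies to cover many epitopes. The earliest cases will have little specific IgG, but patients a few weeks into infection may have plenty. Healthy-serum cut-offs cannot correct for this, because those sera mostly lack it.

She can conclude that 60% of early cases are positive in this format, with 97% specificity against the other diseases tested. She cannot conclude that the remaining 40% made no IgM, since some may not yet have responded while others have IgM masked by IgG. Bound IgG can also attract IgM rheumatoid factor and create occasional false positives.

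To describe the IgM responses themselves, she should retest the sera with and without IgG removal. Negatives that turn positive would reveal how much was hidden.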